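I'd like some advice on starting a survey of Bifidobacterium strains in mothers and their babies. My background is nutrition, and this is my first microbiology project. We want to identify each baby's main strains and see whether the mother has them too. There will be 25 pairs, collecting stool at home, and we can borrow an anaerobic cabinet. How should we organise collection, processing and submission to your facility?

I'd culture several isolates from each mother and baby and compare them by whole-genome sequencing, since 16S sequencing cannot establish strain sharing. Once you have ethics approval, pilot the process on three pairs. Sample at a consistent infant age, such as one month, and record delivery mode, feeding, antibiotics and probiotics.

Give families sterile pots, nappy liners, a toilet collection sheet, airtight pouches with anaerobic sachets, and a cool bag. Ask for both samples on the same day, kept chilled and delivered within 24 hours. On arrival, store aliquots at −80°C, both plain for DNA and in reduced broth with 20% glycerol for repeat culture.

In the cabinet, make tenfold dilutions in reduced PBS and plate on MRS agar with 0.05% cysteine and 50 mg/L mupirocin, left in the cabinet overnight beforehand. TOS propionate agar with mupirocin is a good alternative if background growth is troublesome. Plate dilutions from 1 in 100 to 1 in 10 million, include a known Bifidobacterium as a control, and incubate at 37°C for 48 to 72 hours.

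Pick about ten colonies per baby and twenty per mother, covering different appearances. Restreak twice, freeze stocks, and identify them by MALDI-TOF or genus-specific PCR. That could give 750 isolates, so use rep-PCR fingerprinting to choose three to five representatives per person.

Before extracting, confirm the facility's input requirements and whether analysis is included. A typical submission is 30 µl of DNA at 20 ng/µl, measured by Qubit, for 2 × 150 bp sequencing at 50× coverage or more. Include lysozyme or bead beating, as these cells are tough, and supply a spreadsheet linking tubes to coded participants and pairs.

Ask for SNP comparisons within each species, using unrelated families as a baseline. A baby's main strain may be rare in its mother, so when you find no match, try strain-specific qPCR on her frozen stool before reporting it as undetected.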